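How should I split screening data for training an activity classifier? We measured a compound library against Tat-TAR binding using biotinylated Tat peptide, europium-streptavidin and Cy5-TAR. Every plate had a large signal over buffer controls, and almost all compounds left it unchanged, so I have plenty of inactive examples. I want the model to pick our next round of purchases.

Validate the inactive labels before splitting anything. Streptavidin detection can make Tat-TAR wells glow largely nonspecifically, so your negatives may include real inhibitors. Ask the lab whether the 665/615 nm ratio falls toward background with bulgeless TAR, with arginine-substituted Tat, and with excess unlabeled wild-type partners, while resisting mutant competitors. If it stays high throughout, remeasure the compounds using FLAG-Tat, europium anti-FLAG and a short Cy5 hairpin, after verifying those same controls. Train on that weaker but displaceable readout. No data split can recover inhibition that the assay could not detect.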